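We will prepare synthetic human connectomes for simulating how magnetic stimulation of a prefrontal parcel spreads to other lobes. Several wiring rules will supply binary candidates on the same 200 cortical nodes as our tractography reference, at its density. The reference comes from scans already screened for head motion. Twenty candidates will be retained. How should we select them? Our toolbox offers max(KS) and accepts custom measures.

Comments: Motion artefacts are the familiar concern, but screening has addressed them. The open step would use general statistical likeness to choose inputs for a task that depends on exact routes. Systems can share their statistics while joining quite different endpoints. Here, low-scoring candidates could carry simulated activity to the wrong lobes through the wrong hubs.

In human connectomes, max(KS) objects more to length-matched displacement of short edges, probably because it breaks triangles, although displacing long edges changes hubs more. It mainly vouches for local structure, so select with separate long-range measures.

1. Band the edges at about 30 and 90 mm, and calculate recovery and the false fraction in each band.
2. Calculate each candidate's degree rank correlation with the reference.
3. Obtain the same measures, and max(KS), for pairs of real individuals at matched parcellation and density.
4. Retain candidates that reach those ranges. If none does, change the rule or simulate on empirical networks.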